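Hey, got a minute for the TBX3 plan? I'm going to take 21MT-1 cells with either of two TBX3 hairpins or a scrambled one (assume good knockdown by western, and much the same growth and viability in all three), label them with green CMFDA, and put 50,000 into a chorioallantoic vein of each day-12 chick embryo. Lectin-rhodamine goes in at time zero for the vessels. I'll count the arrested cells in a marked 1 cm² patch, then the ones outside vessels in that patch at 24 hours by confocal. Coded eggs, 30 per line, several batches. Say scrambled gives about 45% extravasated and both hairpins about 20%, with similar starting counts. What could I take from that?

Let's follow one cell. It waits in suspension, gets injected, lodges in a capillary within minutes, and then has a day to cross the wall, stay put, wash away or die. Could knockdown cells simply die more often? To turn 45% into 20%, we'd need to lose over half of the would-be extravasated cells with both hairpins. Similar growth, viability and initial arrest make that unlikely, although culture doesn't reproduce shear. Counting the cells still inside vessels in the same stacks would reveal such a loss.

Will we still recognise the cell and its position? CMFDA comfortably lasts 24 hours, and the lines dilute it by division at similar rates. The lectin outline may fade, but equally across groups, so it shouldn't create a twofold difference. We can top it up before imaging if needed.

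We can reasonably conclude that TBX3 promotes extravasation of 21MT-1 cells in this model, with knockdown roughly halving the 24-hour yield without altering initial arrest. Agreement between two hairpins makes an off-target effect unlikely. We haven't distinguished delayed from blocked exit or shown an effect on metastatic outgrowth, so a later time point and a hairpin-resistant rescue would be useful next steps.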